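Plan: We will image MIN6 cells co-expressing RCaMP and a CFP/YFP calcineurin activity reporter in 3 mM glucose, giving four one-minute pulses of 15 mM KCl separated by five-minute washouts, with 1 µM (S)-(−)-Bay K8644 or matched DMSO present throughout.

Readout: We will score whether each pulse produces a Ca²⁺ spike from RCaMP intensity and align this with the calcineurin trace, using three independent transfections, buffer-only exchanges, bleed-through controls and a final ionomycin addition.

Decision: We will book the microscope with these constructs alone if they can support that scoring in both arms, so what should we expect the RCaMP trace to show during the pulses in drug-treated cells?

In 3 mM glucose, our MIN6 cells should sit near −65 mV with their ATP-sensitive potassium channels open. Adding 15 mM KCl is a modest depolarization, probably bringing them just into the range where L-type calcium channels activate. The (S)-(−) form of Bay K8644 lengthens channel openings and shifts activation to more negative voltages, so this is where it should have a large effect.

Bay K8644 does not always increase calcium entry, however. Its enhancement can fade or turn to inhibition at high concentrations, particularly when cells stay depolarized and channels accumulate in the inactivated state. Our 1 µM is near the top of the useful agonist range, so adding more would probably gain nothing. But mild pulses lasting one minute, with five minutes of repolarization between them, give little reason to expect block. We are also using the pure agonist, so the opposing enantiomer is not a concern.

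Could continuous exposure instead keep calcium so high that the spikes merge? That would be a real risk in stimulatory glucose, where the cells already fire. At 3 mM, most channels should remain closed between pulses, because the drug still needs depolarization to open them appreciably. Some cells may have a raised baseline or a slower decay, but five minutes should be ample for clearance. Calcineurin activity may outlast the calcium and build in steps, which would not interfere with scoring RCaMP.

Larger responses might approach the top of RCaMP's range. That would compress their amplitudes, but a flattened peak still counts as a spike, and ionomycin will indicate the ceiling. Our buffer exchanges and bleed-through controls already cover perfusion artifacts and signal leaking from the calcineurin reporter.

We should therefore expect four distinct rises in RCaMP intensity in the treated cells, one per pulse, probably taller and somewhat broader than with DMSO, and returning toward baseline during each washout. We are fairly confident that both arms will be scorable, though less sure how large the difference will be. We can book the microscope with these constructs alone.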